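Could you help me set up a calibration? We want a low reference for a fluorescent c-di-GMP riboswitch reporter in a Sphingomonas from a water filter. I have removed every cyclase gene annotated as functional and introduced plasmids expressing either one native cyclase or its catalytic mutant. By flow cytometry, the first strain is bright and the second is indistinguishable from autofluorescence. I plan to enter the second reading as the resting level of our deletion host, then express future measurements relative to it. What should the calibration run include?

Above all, include the deletion host with the reporter and an empty expression vector. That culture defines the resting level. Your dim cells may be dim because of the mutant protein, which can suppress a pool that would otherwise be close to wild type. This has limited support and varies between labs, so test it directly.

Run that control, both existing strains and empty-vector wild type with identical induction, selection and harvest phase. Subtract the empty-vector host's signal from the active strain's for the net response, and from the mutant's for the effect of dead protein. Readings at autofluorescence give only upper bounds. Repeat at several growth stages and verify by LC-MS/MS.

Should the empty-vector host contain c-di-GMP, revisit the cyclase pseudogenes you left in place. A catalytic domain downstream of an early stop may still be translated. Express candidates against empty-vector and domain-deleted controls, then knock out the positives and compare with the parent.

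Should it also be undetectable, record no detectable accumulation under those conditions, together with your detection limit.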